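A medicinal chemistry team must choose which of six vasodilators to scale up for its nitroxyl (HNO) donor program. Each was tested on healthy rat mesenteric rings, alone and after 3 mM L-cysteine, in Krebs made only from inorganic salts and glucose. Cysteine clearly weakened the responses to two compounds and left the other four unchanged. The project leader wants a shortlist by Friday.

The shortlist depends on what produces an unchanged curve. Cysteine weakens relaxation by intercepting HNO. If trace copper first converts HNO to nitric oxide, relaxation survives. That mechanism is unproven, but without a chelator, even 3 mM cysteine added minutes earlier can miss a known donor in these arteries. EDTA restores inhibition. The four negatives are therefore unclassified, while the two positives stand.

It follows that retesting needs about 26 µM EDTA throughout. Because the evidence for EDTA rests on one donor in one vessel type, it also needs a positive control. Run each candidate beside Angeli's salt, with and without five minutes of 3 mM cysteine. Use the same animal group, since success in diseased vessels does not validate healthy ones.

Removing HNO can reduce potency or maximal relaxation, so either counts. Report the change in maximum and ΔpEC50 (control minus cysteine) with confidence intervals. The fold shift is 10^ΔpEC50.

Shortlist compounds inhibited alongside Angeli's salt as supported but unproven donors. Demote unaffected compounds only if Angeli's salt was inhibited. If neither was, the assay failed.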